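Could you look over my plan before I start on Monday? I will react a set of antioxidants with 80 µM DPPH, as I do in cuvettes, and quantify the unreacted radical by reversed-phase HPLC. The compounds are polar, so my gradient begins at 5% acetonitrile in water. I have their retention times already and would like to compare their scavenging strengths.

Your gradient starts at 95% water, and such separations themselves reduce DPPH, sometimes erasing even a 1 mM peak. At 80 µM, expect an empty control.

First inject DPPH alone at 0.5–3 mM, using your actual gradient and injection volume. Plot the radical's area (517 nm) divided by that of the earlier, reduced form (330 nm) against concentration. Work above where this ratio levels off, with the detector unsaturated, and scale up your antioxidants accordingly. Try 2.5 mM initially, but trust your curve, since that figure reflects only one system.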